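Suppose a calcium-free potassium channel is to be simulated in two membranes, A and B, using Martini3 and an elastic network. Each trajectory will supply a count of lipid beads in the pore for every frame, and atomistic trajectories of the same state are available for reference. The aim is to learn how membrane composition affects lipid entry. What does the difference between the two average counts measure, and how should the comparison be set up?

Run each membrane with both a wet and a water-excluded pore whenever water and lipid counts show that only the atomistic pore dewets. The reason follows from how the average arises.

Divide the frames into wet and dry. If a fraction p is dry, the mean lipid count is

N = (1 − p)N_wet + pN_dry.

Assuming for simplicity that both membranes share p, their difference is

ΔN = (1 − p)ΔN_wet + pΔN_dry.

A pore that stays wet has p ≈ 0, so ordinary solvation measures only ΔN_wet, whereas a usually dewetted pore gives most weight to ΔN_dry. These terms are known to differ for calcium-free Aplysia BK with intersubunit elastic bonds: excluding water greatly increases entry and nearly abolishes the gap between POPC and 3:1 POPE:POPS. Other systems need checking.

To reach p ≈ 1, remove cavity water and push returning beads outward with a force k(R − r), where r is the distance from the centre of a pore-lining backbone ring. Integration gives V = ½k(R − r)² inside R and zero beyond. Begin with R = 1.1 nm, tuning R and k to dry the cavity alone. In GROMACS, this is a negative-radius spherical flat-bottomed restraint, with water reference coordinates at the centre.

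That centre is fixed in space, so restrain the backbone at 1000 kJ/mol/nm² while equilibrating and 1 kJ/mol/nm² afterwards, and monitor alignment. These restraints and all other settings must match in the wet control.

Estimate each mean from tens of microseconds, with uncertainty from independent replicas. Record water, headgroups, tails and distinct lipids in a suitable cylinder, say 1 nm in radius and 2 nm long, from the innermost filter residue toward the cytoplasm. Scale beads by about four for comparison with atomistic waters or lipid heavy atoms.

Equating forced drying with natural dewetting is an assumed step, since an imposed void may fill indiscriminately. Therefore treat the dry run as the best available approximation, and report ΔN_wet and ΔN_dry separately.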